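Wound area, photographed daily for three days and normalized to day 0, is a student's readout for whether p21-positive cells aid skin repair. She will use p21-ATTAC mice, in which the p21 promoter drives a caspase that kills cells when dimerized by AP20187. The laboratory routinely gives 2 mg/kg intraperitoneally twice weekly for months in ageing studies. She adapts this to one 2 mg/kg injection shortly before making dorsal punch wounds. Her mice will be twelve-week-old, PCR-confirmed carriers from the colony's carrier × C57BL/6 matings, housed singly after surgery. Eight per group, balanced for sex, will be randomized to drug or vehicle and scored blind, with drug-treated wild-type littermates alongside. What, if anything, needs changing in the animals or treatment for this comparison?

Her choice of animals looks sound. Before settling on that, though, I should ask whether mice bred for months of dosing will respond to a single injection. With C57BL/6 on one side of every mating, all her carriers are heterozygous. They presumably express less caspase than homozygotes would, and cells that survive the first exposure will never get a second. Neither vehicle nor wild-type controls would distinguish poor killing from cells that are unnecessary for repair.

I cannot calculate where the killing threshold lies. I have only limited experimental evidence to go on: 2 mg/kg given once just before wounding tends to slow early closure in homozygous p21-ATTAC mice, yet may do nothing measurable in heterozygotes. Her timing can therefore work, but her genotype risks a false negative. Not every laboratory finds the same, and the link to caspase levels remains an inference, so even two copies need validating locally.

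I would have her breed carrier to carrier and select homozygotes by quantitative genotyping, since presence-or-absence PCR cannot identify them. She should randomize these to drug or vehicle at the planned dose and time, with treated wild types alongside. A small advance cohort, stained for p21 protein at about 24 hours, should show fewer positive dermal cells after the drug before she commits the remaining mice.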